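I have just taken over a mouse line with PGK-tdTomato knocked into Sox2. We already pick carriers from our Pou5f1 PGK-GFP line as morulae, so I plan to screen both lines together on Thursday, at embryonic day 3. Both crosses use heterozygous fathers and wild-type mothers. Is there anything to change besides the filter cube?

Change the day for Sox2. A knocked-in PGK reporter can become visible when the embryo starts strongly transcribing its host gene, so each locus needs its own schedule. That means around eight cells for Pou5f1, but the blastocyst stage for Sox2. On Thursday, your tdTomato carriers will probably look like their wild-type siblings. Pick the GFP morulae as usual and score tdTomato at about day 4.5, expecting half to glow. The evidence covers only two loci, so confirm the timing by tracking some embryos individually and genotyping them afterwards.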